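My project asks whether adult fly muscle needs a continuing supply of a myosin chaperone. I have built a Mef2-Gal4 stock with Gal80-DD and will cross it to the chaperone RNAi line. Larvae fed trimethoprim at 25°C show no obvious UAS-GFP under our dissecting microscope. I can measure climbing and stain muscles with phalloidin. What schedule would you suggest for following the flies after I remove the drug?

Begin the schedule at the cross, because muscle that was assembled badly can later look like muscle that is wearing out. With the neuronal driver nSyb-Gal4, trimethoprim and Gal80-DD give only partial repression at 25°C and work much better at 18°C. Drivers vary, so you will need to establish whether Mef2 behaves similarly. Invisible GFP does not settle that question.

1. Raise larvae at 18°C and 25°C, each with no drug or 1 mM trimethoprim. Compare their phalloidin-stained sarcomeres with those of control-RNAi larvae.
2. If the pilot supports it, keep your main crosses on the drug at 18°C through the entire pupal stage, when adult muscles form.
3. Switch emerging flies to unsupplemented food at 25°C.
4. Assess climbing and sarcomeres on day 1, then weekly. For climbing, use at least five sets of 10–15 males per genotype.
5. Check induction by immunostaining GFP on days 1 and 7.

Normal starting performance and structure, followed by decline, support a maintenance role. Defects on day 1 point to developmental knockdown, however many flies eclose.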